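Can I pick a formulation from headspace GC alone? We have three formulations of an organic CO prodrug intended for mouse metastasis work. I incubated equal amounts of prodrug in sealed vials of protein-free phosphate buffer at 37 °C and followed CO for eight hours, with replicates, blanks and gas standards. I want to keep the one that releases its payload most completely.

Yes, keep the formulation with the highest CO yield. Convert peak areas using your standards, subtract the blank, divide moles of CO by moles of prodrug, and check that the differences exceed replicate scatter.

CO readings become a poor guide when you choose animal doses from organ samples, because a large endogenous pool can conceal the little that an effective dose adds. Your vials contain protein-free buffer, so there is no such pool. CO above the blank comes from the formulation and directly answers your question about release.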